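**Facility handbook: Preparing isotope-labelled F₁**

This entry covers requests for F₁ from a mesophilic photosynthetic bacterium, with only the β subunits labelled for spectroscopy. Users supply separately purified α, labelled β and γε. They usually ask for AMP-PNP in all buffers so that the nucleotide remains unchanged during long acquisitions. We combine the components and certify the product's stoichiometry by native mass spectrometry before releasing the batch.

The detail to notice is that AMP-PNP will be present while the ring forms. It can yield complexes lacking the third αβ pair even when assembly needs no hydrolysis. The evidence varies among groups, so test each new enzyme.

1. Run pilots with AMP-PNP, ADP, ATPγS, ATP and no nucleotide, because success with one ligand does not predict another. Use 3:3:1 α:β:γε and 2 mM each of nucleotide and MgCl₂, allowing one hour at 4 °C.
2. Compute M(γε) + n[M(α) + M(β)] for n = 1 to 3. Include isotopes and tags, since both shift the peaks, and allow for loss of ε.
3. Record spectra gently in ammonium acetate containing the matching nucleotide and magnesium, which keep the complexes together.
4. Note each pilot's highest n. The ATP sample must reach three at the same settings, or an absence could be instrumental. Check absences by size exclusion too.
5. Make the batch in a condition reaching three, trying ADP or ATPγS first if ATP is unwanted.
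6. Compare activity with cell-assembled enzyme, because correctly sized reconstituted complexes can be far less active.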